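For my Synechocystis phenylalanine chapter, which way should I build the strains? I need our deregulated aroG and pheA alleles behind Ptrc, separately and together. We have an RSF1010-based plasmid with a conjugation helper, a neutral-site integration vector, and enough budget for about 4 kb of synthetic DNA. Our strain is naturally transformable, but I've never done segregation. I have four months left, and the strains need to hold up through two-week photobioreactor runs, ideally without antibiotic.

I'd integrate all three constructs at the neutral site. Fully segregated strains need no antibiotic, whereas RSF1010 retention would need demonstrating in every run. Segregation is mostly patient restreaking, so allow two weeks for cloning and five to seven for transformation and segregation, leaving about two months for reactors.

Amplify your existing alleles to build aroG, pheA and a two-gene operon, with a ribosome binding site for each gene. Add a marker-only control. Spend the synthesis budget on promoter and junction pieces, or on recoding if needed, since both genes total only about 2.2 kb.

- Concentrate about 10 ml of cells at an OD730 near 0.5 into 200 µl, add 1 to 5 µg of sequenced plasmid, and leave for five hours in low light at 30 °C.
- Recover for a day on a filter on plain BG-11 agar, then transfer to selection, such as 10 µg/ml kanamycin. Expect colonies in one to two weeks.
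- Restreak six to eight per construct weekly, stepping up to 25 and then 50 µg/ml.
- Check by PCR across the site, with a wild-type control, until the wild-type band disappears. Confirm after a passage without antibiotic, sequence the cassette, and freeze in 5 to 8% DMSO.

Ptrc is effectively constitutive in Synechocystis, so the main risk is that production slows growth and favours nonproducing mutants. Start each run from a minimally passaged stock and recheck the cassette at the end. Clone in a lacIq E. coli strain, since unrepressed feedback-resistant enzymes may be toxic there even on rich medium. If the control clones but your alleles give only empty or mutated plasmids, join the cassette, marker and homology arms by overlap PCR, transform Synechocystis directly, and sequence amplicons from the transformants.

As insurance, conjugate the RSF1010 versions in parallel. They can give flask data about three weeks after mating, and you can run them with antibiotic if segregation has stalled by week eight. Measure phenylalanine in the supernatant early, since much of it is excreted and this will help you choose clones before committing reactor time.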